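Find few glowing interneurons three weeks after injecting a mouse cerebellum with vector for the indicator D3cpv, and you might blame weak expression. Yet cells near the injection brighten within days and can degenerate within a fortnight. Nobody knows why they die.

Similarly, rat sensory neurons carrying a fragment that pulls the protein AKAP9 off the Golgi survive poorly over several days, possibly because the fragment builds up. Their deaths exaggerate its apparent block on axon growth. The mechanisms may differ, but in each case extended exposure removes the cells expected to supply the answer.

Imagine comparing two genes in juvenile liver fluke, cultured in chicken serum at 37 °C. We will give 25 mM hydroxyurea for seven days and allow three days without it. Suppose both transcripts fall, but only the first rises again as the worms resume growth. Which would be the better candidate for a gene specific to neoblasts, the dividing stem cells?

Our last measurement presumes that the relevant cells have withstood a lengthy treatment. Where they haven't, an absent signal reflects accumulated harm. Put neoblasts in place of neurons, and the second transcript's silence becomes unsurprising. Choosing by rebound could give us precisely the wrong gene.

After this regimen, renewed growth does not mean that an arrest has been reversed. Nuclei labelled with the DNA precursor EdU fall to roughly a seventh of untreated numbers by the end of treatment and remain scarce three days after washout. We therefore predict that neoblast transcripts stay low, while one that rebounds alone more likely reflects growth or relief from stress. Favour the second gene if it tracks EdU, nanos and argonaute against age-matched controls, and confirm by in situ co-localisation. Reserve the rebound criterion for a dose shown to let proliferation recover.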